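Growing blood from dog stem cells is meant to supply progenitors, the immature cells that found blood lineages. In attached cultures they appear around days six to seven and can vanish by day nine, although floating cells keep accumulating. Nobody knows whether species or protocol sets this timing. The general point is that a late harvest can miss a passing state.

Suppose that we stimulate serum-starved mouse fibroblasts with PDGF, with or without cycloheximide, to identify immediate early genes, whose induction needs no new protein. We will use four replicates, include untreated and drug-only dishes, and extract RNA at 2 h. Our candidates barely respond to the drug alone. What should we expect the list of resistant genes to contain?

This plan judges a triggered process once, so any difference that comes and goes beforehand will be invisible. The cases match in pattern, with no shared mechanism implied.

| Part | Dog cultures | Fibroblasts |
|---|---|---|
| Trigger | Differentiation medium | PDGF |
| Passing state | Progenitors present | Induction possibly inhibited |
| False comfort | Plentiful floating cells | Plentiful RNA |

Suspect, then, that the list will mix immediate early genes with second phase genes, which need new protein for full induction.

In cardiomyocytes given endothelin-1, some transcripts lose 20–80% of their induction at 1 h yet look unaffected at 2 h, even when cycloheximide alone does little. The drug probably permits catch-up by activating stress kinases and preventing repressor synthesis. Late resistance therefore cannot establish the class.

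To check your fibroblasts, locate each gene's first rise with PDGF samples at 0.5, 1, 2 and 4 h. Run all four conditions at that rise and afterwards. Call a gene immediate early only if inhibition stays below 20% throughout, and treat early inhibition of 20–80% as probable second phase.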